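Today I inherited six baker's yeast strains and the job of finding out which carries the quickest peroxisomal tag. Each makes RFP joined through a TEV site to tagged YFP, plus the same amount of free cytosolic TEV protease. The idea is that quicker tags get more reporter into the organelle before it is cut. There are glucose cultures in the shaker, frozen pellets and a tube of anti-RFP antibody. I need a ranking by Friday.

My first instinct is to blot for intact reporter. But peroxisomes import folded complexes, so TEV could ride in and keep cutting, erasing the differences. That is only inferred, though strong red puncta despite near-complete cleavage would support it.

RFP's location survives later cutting, so I'll image it. I'll mask peroxisomes with YFP and take B as background-subtracted mean peroxisomal RFP over mean cytosolic RFP. Weighting by their share of cell volume, v ≈ 0.0085, gives the approximate imported fraction, f = Bv/(Bv + 1 − v). The highest f wins.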